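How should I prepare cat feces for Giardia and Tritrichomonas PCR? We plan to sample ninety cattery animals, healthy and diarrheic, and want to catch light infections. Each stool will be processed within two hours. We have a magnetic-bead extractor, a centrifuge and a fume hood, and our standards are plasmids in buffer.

Most people would worry about DNA decaying, but two hours leaves little time for that. Look instead at how much besides the target your sample contains. Substances recovered alongside a target can stall the enzyme meant to reveal it. Enzymes for detecting an algal sugar polymer can find nothing in concentrated culture medium that contains it, possibly because other polymers block them.

Your polymerase faces fecal residue, which your plasmids escape, so light infections would be scored as absent.

Direct bead extraction can leave nearly all cat samples inhibited, so wash every stool first. Shake 100 mg in 1 mL of 2:1 chloroform:methanol in the hood, spin, discard both liquid phases, dry the solids at 40°C, and extract those. DNA dissolves poorly in this solvent, and the delay typically shrinks by three to four cycles. Confirm on split samples that known positives come up at least as early and spiked control DNA comes up earlier.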